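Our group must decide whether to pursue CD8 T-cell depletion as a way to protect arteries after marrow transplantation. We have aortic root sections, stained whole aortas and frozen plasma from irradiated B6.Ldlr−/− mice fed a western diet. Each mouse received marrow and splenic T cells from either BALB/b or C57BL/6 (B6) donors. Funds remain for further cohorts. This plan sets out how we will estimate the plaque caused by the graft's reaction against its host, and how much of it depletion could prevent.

The existing groups cannot supply that estimate. Grafts provide the macrophages that build plaque, and BALB strains resist atherosclerosis. BALB/b recipients can therefore have smaller lesions than B6 recipients even while donor T cells worsen their disease. Comparing them could lead us to abandon a useful treatment.

1. The primary comparison will be BALB/b marrow with T cells against BALB/b marrow alone, which shares its genetics but provokes little graft-versus-host disease.

2. Concurrent B6 groups, with and without B6 T cells, will serve only to check that the effect requires a mismatch.

3. Recipients will get 9 Gy, five million marrow cells and, where assigned, five million T cells. Eight weeks of western diet will begin on day ten, after gut recovery. We will budget about fifteen mice per group, using a pilot to settle numbers and confirm comparable weight and survival.

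4. We will measure root and whole-aorta plaque. We will also examine aortic T cells, since clinical scores, organ histology and blood counts can miss mild responses.

5. For each donor, D will equal mean plaque area with T cells minus mean area without them. We expect a positive D for BALB/b and roughly zero for B6, and will test their difference as the donor-by-T-cell interaction.

6. We will measure cholesterol and lipoprotein fractions, because raised VLDL could enlarge plaques without direct arterial attack.

7. If alloreactivity adds plaque, we will compare anti-CD8 with isotype antibody in both BALB/b groups. Any benefit also seen with marrow alone may be unrelated to alloreactivity.

Conclusions will cover added T cells and early lesions in this pairing, leaving irradiation and overall transplant risk unmeasured. Results across laboratories are mixed and the donor explanation is unproven, so the analyst should gauge the donor effect from our two marrow-only groups.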